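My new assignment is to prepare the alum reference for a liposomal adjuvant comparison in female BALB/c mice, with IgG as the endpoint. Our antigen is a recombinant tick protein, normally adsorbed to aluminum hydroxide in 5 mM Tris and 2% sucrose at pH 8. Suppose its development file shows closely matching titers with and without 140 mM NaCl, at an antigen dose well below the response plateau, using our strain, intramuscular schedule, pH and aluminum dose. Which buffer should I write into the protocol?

A reference with no NaCl deserves a second look. Influenza hemagglutinin stem protein on aluminum hydroxide gives mice lower titers and poorer protection in plain Tris–sucrose than in the same buffer with 140 mM NaCl. More than 90% binds either way, so an adsorption assay gives no warning, and a competing adjuvant looks better than it deserves.

For a different antigen with an established formulation, the deciding check is a direct comparison with and without salt. The supposed file already contains it. The antigen dose is limiting, so a saturated response is not concealing a gap. Aluminum and pH are fixed, and the animals, route and endpoint are the ones I will use. With titers matching under those conditions, our buffer is not shortchanging alum.

That leaves me with the ordinary procedure.

1. I will mix the tick protein with aluminum hydroxide to give final concentrations of 5 mM Tris and 2% sucrose at pH 8, including the adjuvant stock in the volume calculation.
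2. I will pellet an aliquot and measure the free protein. The adsorbed fraction is one minus free protein divided by total protein, and it serves as my check on the preparation.
3. I will prepare the liposomal groups with the same antigen doses as the alum groups. One will be the limiting dose from the file, and each adjuvant's amount will stay constant across doses.
4. I will assign mice at random and give equal intramuscular volumes on our usual schedule.
5. I will collect sera on the same days and measure IgG with the groups distributed across plates, then state the conclusion in terms of antibody titers.

Reformulating would take time without making this comparison any fairer. The protocol will specify our existing Tris–sucrose buffer.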